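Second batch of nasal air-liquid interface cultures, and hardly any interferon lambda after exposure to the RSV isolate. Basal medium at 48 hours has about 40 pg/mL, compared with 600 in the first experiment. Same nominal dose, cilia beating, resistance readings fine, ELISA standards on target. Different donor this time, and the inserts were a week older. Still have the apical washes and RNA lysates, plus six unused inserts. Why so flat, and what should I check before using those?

My best bet is that less infection took hold, with donor responsiveness next. Beating cilia and good resistance don't tell you whether the cells were infected, so hold the six inserts and test your stored material.

Run RT-qPCR for RSV N, IFNL1, IFNL2/3 and IFIT1 on the lysates, alongside mocks and the first batch if available. Titrate the washes too, remembering that freezing costs infectivity.

1. Low viral RNA and low interferon transcripts suggest poor infection. Older cultures often carry more mucus, the inoculum may have lost titre, or this donor may be less susceptible. Titrate a sister aliquot and compare handling between experiments. If the inoculum waited in the fridge, give the aliquot the same wait, since some RSV isolates lose most of their infectivity in a day at 4°C.
2. Similar viral RNA with low interferon transcripts suggests a weaker or later response. Donor and culture age are confounded, so separating them needs both donors at matched ages.
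3. Similar viral RNA and strong interferon transcripts point to sampling. Check basal volume, time since feeding and storage, then repeat the ELISA with a spiked sample and a first-batch positive.

Then use three inserts for RSV, two for mock and one for poly(I:C), to check they can respond. Remove mucus with warm PBS for 10 to 15 minutes beforehand, use freshly thawed virus and back-titrate it. Sample at 24, 48, 72 and 96 hours with consistent medium replacement, since 48 hours alone can miss a late rise.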